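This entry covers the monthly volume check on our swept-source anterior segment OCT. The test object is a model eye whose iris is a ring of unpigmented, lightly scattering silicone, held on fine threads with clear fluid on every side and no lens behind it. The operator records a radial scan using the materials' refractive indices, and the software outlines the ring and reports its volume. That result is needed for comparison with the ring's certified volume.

A hastily accepted reading from a living eye can understate the iris by 3-3.5 µL, because pigment hides the root and the pupil margin merges with the lens. This ring has neither pigment nor an adjoining lens, so proceed normally.

1. Glance at the overlay as usual, since bubbles or poor centering can spoil any scan.
2. Record the automatic volume unchanged, because an allowance for hidden tissue would add material that does not exist.
3. Compare it with the certificate, and investigate any result outside tolerance, since it may signal calibration drift.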